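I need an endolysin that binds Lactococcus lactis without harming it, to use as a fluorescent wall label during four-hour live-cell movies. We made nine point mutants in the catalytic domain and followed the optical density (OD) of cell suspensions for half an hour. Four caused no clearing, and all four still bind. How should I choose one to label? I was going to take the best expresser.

Your choice depends first on whether those four really spare the cells, and half an hour cannot tell you. Weakened endolysins sometimes show nothing for an hour or more, then kill nearly as thoroughly as the original. Such a probe would burst your cells mid-movie.

1. Retest all four beside wild type and enzyme-free cells, in imaging medium, all at the intended labeling concentration. The delay depends on both buffer and dose.
2. Record OD each minute. Three hours is a provisional minimum, drawn from little evidence, and you need to go beyond your full four. Let any decline finish.
3. Adjust for the enzyme-free decay, then fit falling traces to OD(t) = A2 + (A1 − A2)/[1 + exp((t − t0)/τ)], with high and low plateaus A1 and A2, midpoint t0 and width τ. List lag, t0 − 2τ, and peak rate, (A1 − A2)/(4τ), separately.
4. Plate treated and untreated cells at one, three and four hours.

Choose the best expresser among those that preserve both turbidity and viability. Recheck it after labeling, and call it nonlytic only for that dose and duration.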